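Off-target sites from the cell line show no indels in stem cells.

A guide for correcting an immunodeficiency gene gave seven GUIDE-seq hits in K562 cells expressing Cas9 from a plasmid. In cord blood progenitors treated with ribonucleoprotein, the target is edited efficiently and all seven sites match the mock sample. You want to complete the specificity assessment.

Widen the panel before signing off. Progenitors may be edited elsewhere, because tagging overlooks some breaks and site preferences can shift with cell type and delivery.

Use COSMID to list genomic sites with at most three mismatches over the 19 bases adjoining the PAM. Deep-sequence all of them, plus the seven hits, in progenitors edited under treatment conditions, including sites negative in K562. Compare each with its matched mock and verify marginal signals in another donor. Until then, report only that seven sites were below your detection limit and others remain untested.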